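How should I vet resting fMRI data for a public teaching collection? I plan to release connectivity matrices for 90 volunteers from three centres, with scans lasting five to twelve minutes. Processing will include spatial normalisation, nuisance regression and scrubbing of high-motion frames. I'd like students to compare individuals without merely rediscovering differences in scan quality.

Best answer: Start from the fact that your pipeline removes a nonrandom piece of each recording. An indicator that barely responds to such a removal can't vouch for what is left. In crab hormone organs, dissection can lose the small patches holding most of one hormone, while an evenly distributed reference peptide makes recovery look good.

Your tempting reference is mean framewise displacement over retained frames. It omits the worst movements and doesn't measure how much was removed. Rely on it alone and you may approve matrices that still track data loss, which students would read as individual differences.

Test three things: mean displacement, number of scrubbed frames and proportion retained. Within each centre, correlate each with every connection, then permute the measure across volunteers. The conventional target is over 95% shared area between observed and null densities for all three.

If one fails, revisit denoising and inspect participants. Judge extreme loss by proportion retained, below Q1 − 3 × IQR, because counts penalise your twelve-minute scans. Rerun the checks, and publish the overlaps from before and after any exclusions.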